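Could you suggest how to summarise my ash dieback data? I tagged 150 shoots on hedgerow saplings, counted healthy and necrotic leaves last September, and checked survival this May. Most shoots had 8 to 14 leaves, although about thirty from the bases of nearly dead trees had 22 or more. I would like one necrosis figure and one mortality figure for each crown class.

Give those thirty shoots their own row, along with any others above 20 leaves, and calculate your crown class figures from the remainder. Vigorous collar sprouts can have much less necrosis and mortality than ordinary shoots, however sick the parent looks. Yours are concentrated on nearly dead trees, so averaging them in could make that class seem healthy. The evidence is slim, so plot both outcomes against leaf count and origin within each hedge. Then recalculate with everything included and show readers how much the figures shift.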